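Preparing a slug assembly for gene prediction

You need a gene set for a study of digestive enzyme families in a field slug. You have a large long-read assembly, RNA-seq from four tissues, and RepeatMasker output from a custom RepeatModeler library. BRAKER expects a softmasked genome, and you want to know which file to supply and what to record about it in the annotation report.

Long satellite arrays can pass through both RepeatModeler and RepeatMasker unmasked, because neither targets them. They then reach the gene predictor as ordinary sequence.

Make a copy with interspersed repeats hardmasked and run Tandem Repeats Finder on it (`2 7 7 80 10 50 500 -d -h -l 10`). Apply the union of tandem and RepeatMasker intervals to the original with `bedtools maskfasta -soft`. Supply that file after confirming that transcript-supported coding exons are largely spared. Record the union's coverage as total repeat content, and label class percentages as pipeline-dependent. Any gain in prediction accuracy is unmeasured, so check models against your transcripts.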